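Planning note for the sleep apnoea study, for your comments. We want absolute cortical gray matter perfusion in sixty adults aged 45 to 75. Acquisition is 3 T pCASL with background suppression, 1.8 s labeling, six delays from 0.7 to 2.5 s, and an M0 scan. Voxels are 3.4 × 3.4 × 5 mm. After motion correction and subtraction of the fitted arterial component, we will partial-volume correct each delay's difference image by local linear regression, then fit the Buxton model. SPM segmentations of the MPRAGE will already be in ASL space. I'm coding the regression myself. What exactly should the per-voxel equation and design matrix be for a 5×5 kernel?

Where can the labeled water be at readout? Some is still in arteries, but you subtract that. Most is in gray and white matter. The usual regression stops there and sets the CSF difference signal to zero. Is that safe? I doubt it. Labeled water also exchanges into CSF, including around the cortex. There it decays slowly, because T1 is about four seconds. Its share should therefore grow at your later delays.

Where would that signal go in a two-column fit? Sulcal CSF lies beside cortex, so much of it would be credited to gray matter. I expect a modest upward bias in perfusion, and perhaps distorted transit times. Atrophy could make it vary with age. Does background suppression remove it? No, that suppresses static signal while preserving most of the label.

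Does correcting each delay separately cause trouble? No, the compartment signals add linearly. Is the kernel too small for another unknown? Twenty-five voxels can usually support three, provided the tissue mix varies.

So I would include CSF. I am confident about the form, but less sure how much it will change your values. For each voxel j in the kernel centered on i, at delay t, write ΔM(j,t) = pGM(j) g(i,t) + pWM(j) w(i,t) + pCSF(j) c(i,t) + error. The design matrix X is 25 by 3, with row j equal to [pGM(j), pWM(j), pCSF(j)]. Use no intercept, since the fractions already sum to about one. Drop rows outside a mask that includes sulcal CSF. Solve [g, w, c]ᵀ = pinv(X) y, where y holds the kernel's difference values, reusing X at every delay.

Flag kernels where g is poorly determined because the columns are nearly collinear. Apply the same regression to M0, and use its gray matter coefficient, with the partition coefficient, for calibration. Then fit Buxton to the six g values, leaving c free at each delay.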